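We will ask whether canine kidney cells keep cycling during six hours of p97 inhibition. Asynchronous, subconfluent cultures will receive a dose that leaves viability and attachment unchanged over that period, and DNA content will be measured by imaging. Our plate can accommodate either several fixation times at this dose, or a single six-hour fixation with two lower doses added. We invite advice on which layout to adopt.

**Review:** Selective loss of dying cells would be the usual objection, but the stated viability and attachment dispose of it. My concern is that the second layout infers a rate from what is present at one moment. Such a quantity reflects outflow as much as inflow. Brain immune cells, for example, can stain brightly for ingested tau protein when clearing it poorly, probably because degradation is slow.

Here the inflow and outflow are cells entering and leaving each phase. Should both slow together, every dose could yield a normal histogram, and you would report continued cycling in an arrested culture.

Six hours of p97 inhibition appears to stall all phases simultaneously in human lines. Whether dog cells respond likewise needs testing, so take the first layout and add a label. Pulse with 10 µM EdU for 20–30 minutes before dosing, then wash. Fix at zero, three and six hours, and once vehicle cells have completed replication. Claim continued progress through S phase only if the labelled cells gain DNA as quickly with inhibitor as without.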